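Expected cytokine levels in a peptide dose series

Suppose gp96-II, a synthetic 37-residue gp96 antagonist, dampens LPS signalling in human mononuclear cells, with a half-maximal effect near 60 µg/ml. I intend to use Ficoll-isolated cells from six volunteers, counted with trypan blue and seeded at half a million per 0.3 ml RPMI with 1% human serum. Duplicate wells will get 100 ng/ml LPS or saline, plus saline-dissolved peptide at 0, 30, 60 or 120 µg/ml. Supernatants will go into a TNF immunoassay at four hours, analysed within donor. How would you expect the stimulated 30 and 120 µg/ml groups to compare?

Your doses sit at half and twice the assumed half-maximal concentration, so they should fall on the informative part of the curve. With a simple one-site response approaching complete inhibition, 30 µg/ml would leave about two thirds of the LPS-induced TNF and 120 µg/ml about one third. Four hours suits TNF release, and 1% human serum should supply enough LPS-binding protein for a strong response at 100 ng/ml.

One thing I considered is whether the peptide could lower TNF by killing monocytes, since trypan blue at seeding says nothing about survival after treatment. Your top dose is roughly 30 µM, where some membrane-active peptides are toxic. To account for the expected difference, though, it would have to disable about half the responding cells within a few hours relative to the low dose. Nothing here points to that, the vehicle is only saline, and you have assumed a real effect on signalling. Toxicity would also deepen the decline without reversing the order. A viability measurement at harvest is a sensible confirmation, but I wouldn't change the prediction over it.

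I would expect the stimulated 120 µg/ml wells to contain clearly less TNF than the 30 µg/ml wells, roughly half as much, with both below LPS alone and above the unstimulated controls. A steeper curve would widen that gap, and incomplete maximal inhibition would narrow it. Absolute levels will vary considerably between volunteers, so express each dose relative to that donor's LPS-only wells.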